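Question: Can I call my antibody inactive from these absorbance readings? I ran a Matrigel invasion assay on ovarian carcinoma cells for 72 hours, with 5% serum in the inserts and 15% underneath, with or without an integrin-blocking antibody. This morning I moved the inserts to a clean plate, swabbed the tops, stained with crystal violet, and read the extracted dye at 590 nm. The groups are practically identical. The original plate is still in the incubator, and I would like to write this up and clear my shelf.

Best answer: Your absorbance comes from dye held by cells that got through and were still stuck to the insert when you moved it. Any that got through and let go stayed in the original plate, so hold on to it. Three days with serum on both sides gives cells plenty of opportunity to drop, and blocking adhesion could send more down without changing your reading.

Today, pellet the lower medium and count live cells. Fix the well bottoms with 70% ethanol, wash twice gently with PBS, and count around eight random fields at 100×, or everything if coverage is uneven. Multiply the mean by floor area over field area, then add the floaters to get D.

You cannot add cells to absorbance, so obtain the underside total, U, by restaining the membranes, counting, and scaling by area. Compare U, D, and U + D. If D is negligible in both groups, your reading stands. If the antibody raises D with U unchanged, more cells ended up past the barrier. Rule out differences in division and survival before calling that increased invasion.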